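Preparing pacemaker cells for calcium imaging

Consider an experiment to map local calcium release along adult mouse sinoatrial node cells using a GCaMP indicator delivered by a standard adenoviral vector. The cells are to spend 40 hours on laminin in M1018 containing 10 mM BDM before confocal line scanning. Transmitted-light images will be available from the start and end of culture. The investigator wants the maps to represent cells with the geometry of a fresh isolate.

The customary practice is to judge the culture by the elongated cells selected for scanning, which overlooks what has happened to the rest. Under these conditions, cells shorten and round up, leaving only a few that appear freshly isolated. Replacing BDM with 20 µM (S)-nitro-blebbistatin maintains length and spindle shape. Include it at plating and in the serum-free medium applied four hours later, and wash it out before imaging.

Findings are not uniform across laboratories, so first divide three isolations among the two drugs and a drug-free control. In random, wide fields at 0 and 40 hours, record midline lengths, cells per field to detect detachment, and the following quantity:

Spindle percentage = 100 × elongated cells / all cells, rounded cells included.

BDM may stay, with function confirmed, if its preservation is good and no poorer than the alternative's. Deterioration in every group should prompt examination of the isolation, medium and doses. Where (S)-nitro-blebbistatin performs best, or no pilot is feasible, express the indicator in its presence.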